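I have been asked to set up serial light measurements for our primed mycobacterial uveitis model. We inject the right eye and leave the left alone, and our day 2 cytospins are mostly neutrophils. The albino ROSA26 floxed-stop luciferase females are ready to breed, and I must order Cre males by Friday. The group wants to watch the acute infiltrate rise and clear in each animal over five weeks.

Most people would order S100A8-Cre, since it matches the cells on the slide. But I need the eye to stand out from its surroundings in a living mouse, and that line can leave both sides looking alike even when one is full of neutrophils. Its skin glows before any induction, although masking is an unproven explanation.

I will order LysM-Cre. It labels myeloid cells broadly, so the neutrophil fraction will have to come from flow cytometry.

At baseline and each later visit, I will dilate the pupils, cover the ears and snout, and begin imaging ten minutes after luciferin. I will average three or four exposures of about three minutes each, then calculate D = (right eye flux − left eye flux) / flux from fur on top of the head. The whole head can brighten severalfold between visits, so simple change from baseline would exaggerate the disease.

The evidence favoring this driver is slim, which makes the first litter my pilot. With uveitis confirmed by optical coherence tomography, D should exceed baseline and sham values, peak around day 2, and fall as the infiltrate does by flow. Only then will I expand the colony.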